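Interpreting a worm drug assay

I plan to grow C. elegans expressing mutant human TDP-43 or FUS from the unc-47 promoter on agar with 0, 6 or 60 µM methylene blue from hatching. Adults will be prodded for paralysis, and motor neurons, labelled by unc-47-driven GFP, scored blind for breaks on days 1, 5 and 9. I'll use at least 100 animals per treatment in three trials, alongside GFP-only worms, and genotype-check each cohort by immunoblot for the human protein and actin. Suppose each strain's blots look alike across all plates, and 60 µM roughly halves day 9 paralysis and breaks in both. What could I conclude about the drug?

Let's draw the chain from transgene to mutant protein to damaged neurons to paralysis, and ask where the drug could act. If it turned down the unc-47 promoter, we would get apparent protection simply by making less toxic protein. Halving the damage would probably take an appreciable drop, though, and our genotyping blots already address that. The human protein comes only from the targeted neurons, so with unsaturated bands, similar signals against actin across doses argue against it. A small unseen decrease is possible, but is an unlikely explanation in both strains.

Next, could we be fooled by the scoring? A stimulant might improve the response to prodding, but it would not mend axons. A dye that dimmed GFP would tend to create apparent gaps, and the GFP-only worms would reveal it. Fewer breaks and less paralysis therefore support each other.

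So we can conclude that 60 µM methylene blue partly protects these motor neurons from mutant TDP-43 and FUS toxicity, roughly halving structural damage and paralysis at day 9 without evidently lowering the protein. Because we treat from hatching, this shows prevention or delay, leaving reversal of existing damage and the mechanism open.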